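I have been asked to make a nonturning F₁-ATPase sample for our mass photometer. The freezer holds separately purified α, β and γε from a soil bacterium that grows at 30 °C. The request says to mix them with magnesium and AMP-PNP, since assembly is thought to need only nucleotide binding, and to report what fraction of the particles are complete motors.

Before counting complete motors, I need to know that this ligand can make any. Even where hydrolysis is unnecessary, AMP-PNP can leave nothing larger than α₂β₂γε, because adding the third αβ pair seems especially sensitive to the nucleotide site. My heaviest peak could be nearly 30% too light.

I will therefore set up five tubes, with ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Each gets α, β and γε at 3:3:1, 2 mM MgCl₂ and 2 mM of any nucleotide, for an hour at 4 °C.

My expected masses, tags included, are M(γε) + n[M(α) + M(β)], or about 160, 270 and 380 kDa. The measurement drop must contain nucleotide and magnesium too. A missing top peak means something only if the ATP sample keeps its own at the same dilution, and I will confirm any absence by gel filtration.

If AMP-PNP stops short, I will propose ADP or ATPγS. The evidence is thin and labs disagree, so my five tubes must decide for this enzyme.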